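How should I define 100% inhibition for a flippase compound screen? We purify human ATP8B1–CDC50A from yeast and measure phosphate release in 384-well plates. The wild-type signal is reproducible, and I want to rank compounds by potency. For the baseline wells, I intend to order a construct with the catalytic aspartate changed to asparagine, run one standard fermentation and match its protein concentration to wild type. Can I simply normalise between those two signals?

Best answer: Order the actuator domain's glutamate-to-glutamine dephosphorylation mutant too, and prefer it for those wells. Aspartate substitution can deplete both subunits: yeast Drs2p D560N expresses poorly, whereas inactive E342Q gives normal yields. Concentrating a scarce preparation can raise contaminant activity, lifting your baseline and exaggerating inhibition.

ATP8B1 may differ from that single precedent, so first purify from equal small culture volumes and blot both subunits. Once yields and backgrounds match, normalise using rates with activating lipid minus rates without it. That difference should be zero for your control.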